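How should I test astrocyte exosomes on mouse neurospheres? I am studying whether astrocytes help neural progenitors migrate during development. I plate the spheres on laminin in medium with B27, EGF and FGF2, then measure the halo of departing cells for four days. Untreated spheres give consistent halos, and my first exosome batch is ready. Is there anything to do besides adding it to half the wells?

Yes, also test whether it restores migration after you turn down the progenitors' secretion. Their own exosomes, together with those growth factors, may leave little room for improvement, making a useful preparation look inert.

Titrate GW4869, trying 10–20 µM and going lower if necessary. You need four days of preserved viability and a measurable drop in vesicles per cell, or the test is uninformative.

With DMSO matched, compare liposomes against astrocyte exosomes both with and without continuous inhibitor. Use 10 µg/mL exosomal protein from untreated astrocytes at plating and every 48 hours. Normalise daily areas to the starting area.

The key number is exosomes minus liposomes among inhibited spheres. Across independent cultures, test whether it exceeds the same difference among uninhibited spheres. A benefit confined to inhibited spheres means that astrocyte exosomes can substitute for a reduced supply. Add back equal amounts of progenitor exosomes to see whether the source matters.

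This is borrowed from limited tumour work, so check proliferation and confirm with Rab27a knockdown, since GW4869 affects ceramide more broadly.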